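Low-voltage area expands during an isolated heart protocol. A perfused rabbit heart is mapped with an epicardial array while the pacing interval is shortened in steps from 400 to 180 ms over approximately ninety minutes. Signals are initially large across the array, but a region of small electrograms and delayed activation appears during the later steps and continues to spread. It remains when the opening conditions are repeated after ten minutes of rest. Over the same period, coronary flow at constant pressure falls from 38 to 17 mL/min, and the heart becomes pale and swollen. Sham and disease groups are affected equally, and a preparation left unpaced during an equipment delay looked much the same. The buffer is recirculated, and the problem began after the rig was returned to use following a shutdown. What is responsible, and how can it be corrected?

The preparation is becoming ischaemic and oedematous, most likely because the rig was contaminated during the shutdown. Bacteria, endotoxin and debris from stagnant tubing obstruct and injure the microcirculation, and recirculation returns them to the heart. Falling flow, failure to recover and equal damage in sham and unpaced hearts exclude pacing or disease as the main cause.

Replace the tubing and any disposable oxygenator, and dismantle the reservoir, bubble trap, warming coil and cannula for cleaning. Use laboratory detergent, autoclave whatever tolerates it, and rinse thoroughly with ultrapure water. Prepare buffer daily from fresh stocks, pass it through a 0.22 or 0.45 µm filter, and fit an inline filter of about 5 µm before the heart. Check the water purifier too, since it may also have stood idle.

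The next possibilities are cleaning agent residue, which the same overhaul should remove, and a buffer or calibration error at restart. Confirm 37 °C, pH 7.4 and good oxygenation at the cannula. Gas bicarbonate buffer with 95% oxygen and 5% carbon dioxide before adding calcium to avoid precipitation. Verify a pressure of about 60 to 80 mmHg against a manometer, since excess pressure promotes oedema, and check that no air passes the bubble trap.

Before cleaning, circulate buffer for ninety minutes without a heart and compare it with unused buffer. Cloudiness, filter deposits or a positive culture or endotoxin test confined to the circulated sample implicate the circuit. If both samples are affected, suspect the water or stocks.

Afterwards, run one healthy heart for the full duration at 400 ms, looking for stable electrograms and flow within roughly 10 to 20% of baseline. If it still deteriorates, use single-pass perfusion with water from another source, and check that the array is not compressing a coronary vessel. Exclude the affected runs, and repeat the baseline between future pacing steps so that deterioration cannot be mistaken for rate dependence.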